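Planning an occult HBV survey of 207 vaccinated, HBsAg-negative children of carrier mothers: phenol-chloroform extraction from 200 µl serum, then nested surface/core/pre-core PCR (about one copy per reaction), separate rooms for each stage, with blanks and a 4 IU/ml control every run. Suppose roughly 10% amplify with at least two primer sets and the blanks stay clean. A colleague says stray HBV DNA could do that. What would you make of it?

Let's start with what a band means: at least one HBV template reached the tube. It doesn't tell us whose. Two primer sets help exclude a single stray amplicon, but whole viral DNA from someone else satisfies all three. The 4 IU/ml control establishes sensitivity, not origin.

Where could that DNA come from? A highly viraemic carrier can have roughly 10⁸ IU/ml, so one nanolitre delivers about 100 IU, over a hundred times what 200 µl of our control contains. Collection, aliquoting and open-tube phenol extraction all offer opportunities, particularly if maternal sera are handled nearby. Separate rooms mainly stop PCR products travelling backwards.

Now suppose no child were infected. Would the blanks warn us? They would reveal contaminated reagents, but miss anything that entered the sera before the blanks were made. They can also miss sporadic transfer: at a 10% contamination rate, ten blanks all stay clean about a third of the time. Many clean, interspersed extraction blanks would narrow that possibility, but leave the upstream route open. We could therefore see exactly your result without any occult infection.

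So your colleague's explanation is credible, and we have about 21 candidates, with no prevalence established. We should retest fresh blood in an independent laboratory, using several aliquots, and compare each child's sequence with the mother's, the control and other local samples. Repeat positivity with the mother's strain supports infection, while identical sequences in unrelated children, unlike their mothers', indicate contamination. Anti-HBc adds support. Until then, we shouldn't report 10%.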